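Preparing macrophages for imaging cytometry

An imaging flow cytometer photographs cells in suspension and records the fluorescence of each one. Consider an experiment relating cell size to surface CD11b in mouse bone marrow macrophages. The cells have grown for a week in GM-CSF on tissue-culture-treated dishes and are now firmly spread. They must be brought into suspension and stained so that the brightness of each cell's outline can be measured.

Rinse with calcium- and magnesium-free PBS and apply Accutase for ten minutes at room temperature. Collect the loose cells in cold serum-containing medium, gently scrape off the many that remain, and pool them. Do not warm or prolong the digestion. Warm Accutase lowers CD11b staining, probably by cleaving the protein, so a cell can look intact in its image and still be artificially dim. Brief room-temperature exposure leaves staining near enzyme-free levels. The evidence is limited, so check your antibody on a parallel dish lifted with ice-cold EDTA and scraping.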